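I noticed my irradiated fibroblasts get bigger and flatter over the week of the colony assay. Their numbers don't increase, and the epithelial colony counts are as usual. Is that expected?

Yes, that is expected. Irradiation stops fibroblasts dividing, but they stay metabolically active and keep growing in size, so they spread into large, flat, senescent-looking cells. They still supply the growth factors and matrix that the epithelial cells need. Stable feeder numbers and your usual colony counts tell you that the irradiation worked and the feeders are doing their job, so you can keep your dose and seeding density as they are.

You may also see prominent stress fibers, a few vacuoles, enlarged or multiple nuclei, and some cell loss toward the end of the week. Expanding colonies often push the feeders aside into a rim. All of that is normal too.

When you come to score, the enlarged feeders can take up enough stain to catch your eye. They appear as pale, scattered single cells, so a quick look under the microscope will separate them from true colonies. With each new batch, it is worth plating one feeder-only dish, which confirms the growth arrest and shows you the background staining. A photograph of your current feeders at the start and end of the week will make a handy reference for those batches.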